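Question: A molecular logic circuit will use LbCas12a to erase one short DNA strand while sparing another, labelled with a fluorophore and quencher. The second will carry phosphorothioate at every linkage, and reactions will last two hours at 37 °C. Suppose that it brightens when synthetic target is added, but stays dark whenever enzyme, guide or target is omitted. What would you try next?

Model answer: A contaminating nuclease is the usual suspect, but it would not require enzyme, guide and target together.

The design treats a modest structural change as an absolute barrier. Such changes often just lower the odds of a reaction, and repeated attempts make up the difference. For example, a fluorescent gene with one essential splice-site base altered can still light up cells, probably because good flanking sequence preserves some splicing and gene copies are plentiful.

Here the altered backbone is the imperfect barrier, and activated Cas12a supplies the attempts. The brightening therefore points to real cleavage, so the circuit is erasing what it should keep. Replacing buffers would waste time.

LbCas12a can cut fully phosphorothioate strands, and fully 2′-O-methyl ones too, so that substitution is a poor bet. Of these two chemistries and locked nucleic acid (LNA), only LNA at every nucleotide is known to give complete protection. Partial LNA retards cleavage or favours certain sites. I would order a fully LNA strand and, because findings vary between laboratories, challenge it at 200 nM with 50 nM enzyme, 50 nM guide and 20 nM target for three hours. It should match its own no-target trace while plain DNA rises strongly, and show no shorter bands on a denaturing gel.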